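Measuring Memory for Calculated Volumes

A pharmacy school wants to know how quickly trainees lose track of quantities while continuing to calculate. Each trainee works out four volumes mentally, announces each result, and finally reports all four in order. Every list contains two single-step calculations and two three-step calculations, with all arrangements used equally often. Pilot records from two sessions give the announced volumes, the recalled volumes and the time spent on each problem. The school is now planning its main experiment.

The obvious analysis plots recall against the number of long calculations that came afterward. However, a result may be harder to remember simply because it came from a long calculation. Children show this cost with sums, although working out an answer adds nothing to the time it must be held. Whether adults do is uncertain, so it must be estimated in the trainees themselves.

Consider the first volume in a pilot list. If its calculation was short, two long ones follow. If it was long, only one follows. The longer wait always belongs to the potentially easier item, despite the balanced arrangements. Forgetting is understated by roughly the cost multiplied by the difference between delay conditions in their share of long-calculation results. Here that difference is one, so the entire cost is subtracted, and waiting may even appear helpful.

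1. Choose each calculation's length independently, letting the number of long ones vary between lists. Otherwise, preceding, own and later lengths cannot all be distinguished. Counterbalance orders across sessions.
2. Mark recall against the volume the trainee announced, even if it was miscalculated.
3. Tabulate accuracy by position, own length and number of later long calculations. Compare delays only where position and own length both match, discarding unmatched contrasts.
4. Fit logit(probability correct) = trainee intercept + position + session + b × own calculation is long + d × later long calculations, with categorical position. The cost is b and forgetting is d. Substitute measured later solution time for a rate per second.
5. Remove b and refit. Masking is suggested if d approaches zero or becomes positive.
6. Check whether errors match intermediate results more often than equally close numbers. Competition from those results is a plausible but untested explanation.
7. Examine estimates by position and session before pooling.

Even after adjustment, d reflects interference together with elapsed time and should not be labeled pure decay.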